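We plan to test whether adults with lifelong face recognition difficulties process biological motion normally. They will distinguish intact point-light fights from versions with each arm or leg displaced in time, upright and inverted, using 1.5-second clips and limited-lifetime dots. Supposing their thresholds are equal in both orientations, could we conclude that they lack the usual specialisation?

Your argument rests on a handicap making no difference to a choice. That can happen whenever the handicap weakens something both options possess equally, since the choice never depended on it.

Here, a fighter whose limbs are mistimed but individually intact probably still looks human, so inversion would degrade target and foil alike. Typical observers also give roughly equal thresholds with these foils. You could therefore report a deficit in people who have none.

To get an inversion cost, desynchronize the joints inside each limb. Show three limbs per figure, draw three time offsets, and assign them to each limb's three joints in a fresh random order. Run separate staircases for the two orientations, and confirm that a comparison group needs about twice as much scrambling when inverted. Only then would a ratio near one in your participants be informative.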